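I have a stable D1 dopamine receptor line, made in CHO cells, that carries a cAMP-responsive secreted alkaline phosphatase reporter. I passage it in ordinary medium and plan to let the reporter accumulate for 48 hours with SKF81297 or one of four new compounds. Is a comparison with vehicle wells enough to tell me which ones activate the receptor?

Yes, the standard design suits your cells. Slow, cumulative assays run into trouble when the host supplies the receptor's ligand, as dopamine-producing PC12 cells apparently do with D1. Those cultures need an antagonist during growth, followed by washout and reserpine. CHO cells do not make and store dopamine, so neither treatment is called for.

Plate as usual, apply a dilution series of each compound with matched vehicle, and subtract the vehicle signal at 48 hours. Use SKF81297 as the positive control, and confirm that hits are inactive in reporter cells lacking D1.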